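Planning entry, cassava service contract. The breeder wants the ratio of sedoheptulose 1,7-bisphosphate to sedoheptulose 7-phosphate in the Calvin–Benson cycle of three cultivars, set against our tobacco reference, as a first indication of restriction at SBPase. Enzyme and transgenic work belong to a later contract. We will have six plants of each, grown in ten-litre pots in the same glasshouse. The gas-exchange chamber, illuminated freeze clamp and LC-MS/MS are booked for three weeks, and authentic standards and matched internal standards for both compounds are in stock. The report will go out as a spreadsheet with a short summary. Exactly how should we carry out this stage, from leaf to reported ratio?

In an illuminated chloroplast both compounds turn over within seconds, so shading or cutting before freezing would alter the ratio. Clamping under light at steady gas exchange deals with that. During extraction, phosphatases could convert bisphosphate to monophosphate, and either could be lost with the pellet. Cold denaturing solvent limits conversion, while matched internal standards added at the outset cover recovery and ion suppression.

Grinding, however, merges the photosynthesising stroma with every other compartment and cell type. Sedoheptulose 7-phosphate also belongs to the pentose phosphate pathway, and either compound could have a pool that scarcely exchanges with the cycle. Nothing establishes that such pools are equal in cassava and tobacco. An accurate whole-leaf ratio could therefore mimic SBPase restriction, and neither replication nor standards would reveal it.

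Feeding ¹³CO₂ addresses this because cycling molecules acquire label within minutes, whereas inactive ones stay unlabelled. Labelled leaf metabolites could overlap isotopic internal standards, so amounts and labelling need separate samples. That means buying gas and making 48 clamps, which should fit three weeks.

Sampling should use paired, young, fully expanded leaves, with genotypes interleaved at matched light, temperature, humidity and CO₂. Both samples stay frozen until cold chloroform–methanol extraction and LC-MS/MS. The spreadsheet can then carry totals, labelled fractions and ratios per plant, with cultivar comparisons against tobacco and confidence intervals.

Freeze-clamp two illuminated, steady-state samples per plant. Quantify one with internal standards. Feed the other ¹³CO₂ for twenty minutes at unchanged concentration before clamping, and measure its isotopologues unspiked. Multiply each amount by its fraction of labelled molecules, corrected for natural abundance, and report the resulting bisphosphate-to-monophosphate ratio against tobacco. Inactive pools are an unproven risk, but I am confident totals alone cannot establish the cycle's ratio.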